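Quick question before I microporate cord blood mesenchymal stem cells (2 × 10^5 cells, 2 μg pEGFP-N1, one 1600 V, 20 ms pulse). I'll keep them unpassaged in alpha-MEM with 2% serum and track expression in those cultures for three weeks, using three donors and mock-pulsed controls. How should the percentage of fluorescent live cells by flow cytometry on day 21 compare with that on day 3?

The percentage should be clearly lower on day 21 than on day 3, probably with a residual population of mostly dimmer cells. The size of the drop will vary with donor and how much the cultures grow.

Expression from pEGFP-N1 usually peaks within the first few days. The plasmid does not replicate in these cells and rarely integrates, so copies are gradually degraded or diluted, while its CMV promoter tends to be silenced. EGFP has a half-life of roughly a day, so protein made early will not keep cells bright for three weeks. More and more will fall below the gate set on your mock-pulsed controls.

Low serum slows division and hence dilution, so fluorescence may last longer than it would in rapidly expanding cells. That would matter if you were predicting persistence during expansion, but you are measuring these particular cultures, and slow growth is part of the condition. Plasmid degradation and silencing continue without division, so expect both the positive fraction and its median intensity to fall.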